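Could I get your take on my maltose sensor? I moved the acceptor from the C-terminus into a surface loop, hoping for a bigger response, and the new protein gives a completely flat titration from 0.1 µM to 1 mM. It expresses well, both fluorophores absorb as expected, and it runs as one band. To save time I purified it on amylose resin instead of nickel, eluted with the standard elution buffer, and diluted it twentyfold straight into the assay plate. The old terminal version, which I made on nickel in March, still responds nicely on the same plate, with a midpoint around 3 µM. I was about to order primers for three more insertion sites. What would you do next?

Hold off on the primers, because your sensor is probably already saturated with maltose. Standard amylose elution buffer contains 10 mM, so a twentyfold dilution leaves about 500 µM in every well. That's over 150 times your old sensor's midpoint, and your titration really ran from about 0.5 to 1.5 mM. The nickel preparation never saw that maltose. Encouragingly, sticking to amylose and eluting with maltose suggests the new protein still binds.

I'd do the following:

- Check the explanation today by adding elution buffer at one part in twenty to the old sensor. It should jump to its saturated ratio and give an equally flat titration.
- Purify the new version on nickel from fresh lysate, assuming it kept the His tag. This is the cleanest test of the design.
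- To rescue the existing batch, bind it to nickel, wash with 30 to 50 column volumes and elute with imidazole. Exchange out any EDTA first. Without a tag, use two successive desalting columns, then dialyse against three or four large buffer changes over a couple of days. One pass is rarely enough, since even 1% carryover leaves 5 µM in the assay.
- Repeat the titration beside the old sensor, from a true zero up to 10 mM in case the insertion weakened binding. Keep the protein near 100 nM, well below the expected midpoint, and record full emission spectra.

If it's still flat when free of maltose, the likeliest explanation is that closure no longer changes the fluorophores' separation or orientation enough. Try a few linker lengths of zero to three residues at each junction, alongside your three new sites. Another route to a bigger response is to swap circularly permuted fluorophores into your working terminal version, which varies their orientation while leaving the binding protein intact. Screen them all after nickel purification.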